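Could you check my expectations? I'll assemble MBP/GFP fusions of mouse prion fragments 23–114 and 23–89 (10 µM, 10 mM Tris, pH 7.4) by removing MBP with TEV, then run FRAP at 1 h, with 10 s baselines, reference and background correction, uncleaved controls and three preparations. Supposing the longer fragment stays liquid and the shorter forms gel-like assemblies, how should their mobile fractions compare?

FRAP was developed for membranes and solutions in which the label follows the molecule of interest, bleaching is effectively permanent, and a large unbleached pool surrounds a stationary spot. The question is whether these assemblies meet those conditions well enough.

The first concern is what the label reports. A gel can recover quickly if the fluorescent molecule is a guest diffusing through its pores. Here GFP remains attached to the prion fragment that builds the assembly, so it reports the scaffold itself. Soluble fusion in the pores, or GFP returning from a reversible dark state, could give a little recovery. These would have to account for much of the signal to make a gel look liquid, which is unlikely in a dense assembly under ordinary bleaching conditions.

The second concern is the limited pool. Bleaching much of a small droplet removes a substantial share of its fluorescence, and bleaching all of it makes recovery depend on exchange with the dilute phase. Either can lower the apparent mobile fraction of a true liquid. This is manageable by bleaching a small interior spot in settled assemblies of similar size, normalising to the whole assembly and recording to a plateau. It could narrow the contrast, but is unlikely to erase the difference between mixing in seconds and a network that barely rearranges over minutes.

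Given the supposed states, the 23–114 fusion should have a clearly higher mobile fraction than the 23–89 fusion. As rough expectations, the longer fragment should recover most of its signal, perhaps 70–100% within seconds to a few minutes, while the shorter should recover little, perhaps 0–30% over the same window. Those values would describe the GFP fusions one hour after TEV addition and over the chosen observation time.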